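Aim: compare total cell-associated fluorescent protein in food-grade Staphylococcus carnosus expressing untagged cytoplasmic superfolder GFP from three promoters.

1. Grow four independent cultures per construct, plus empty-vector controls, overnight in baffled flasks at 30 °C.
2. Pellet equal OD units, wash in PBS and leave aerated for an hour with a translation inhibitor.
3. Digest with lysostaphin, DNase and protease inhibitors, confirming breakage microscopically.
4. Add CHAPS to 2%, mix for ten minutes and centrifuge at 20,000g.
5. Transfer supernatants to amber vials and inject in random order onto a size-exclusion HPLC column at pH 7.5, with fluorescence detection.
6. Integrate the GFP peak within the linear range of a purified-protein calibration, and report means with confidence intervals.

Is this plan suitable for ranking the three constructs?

For peak area to rank these constructs, GFP must mature, leave the cells and reach the detector with similar efficiency in each. Dense overnight cultures can run short of the oxygen needed for chromophore formation. However, superfolder GFP matures over roughly tens of minutes, so baffled flasks followed by an aerated hour without new synthesis should clear most of the backlog. The untagged protein is stable enough that little should be degraded meanwhile.

Incomplete lysis is the next possibility. Lysostaphin cuts the glycine bridges of the staphylococcal wall, and this GFP has no glycine-rich fusion linker to attack. A chelator in the inhibitor mixture could slow the zinc-dependent enzyme, but microscopy would reveal the resulting failure. DNase reduces viscosity, limiting the lysate trapped with debris.

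CHAPS at 2% is about 33 mM, several times its critical micelle concentration of roughly 6 to 10 mM, so it should disperse the remaining membranes without unfolding the robust GFP barrel. Its micelles, roughly 6 kDa, are small beside the 27 kDa protein and are diluted during chromatography. Centrifugation at 20,000g will not appreciably sediment soluble GFP. It could remove inclusion bodies, but superfolder GFP is highly soluble, making losses large enough to reverse the ranking unlikely.

Detector saturation could compress differences between strong promoters. As a rough estimate, GFP at 1% of a 1 mg/mL lysate is 0.4 µM, which is easily detected and far too dilute for appreciable self-absorption. Higher levels are covered by working within the calibrated linear range. The column separates free flavins from GFP, empty-vector samples reveal overlapping background, and pH 7.5 keeps fluorescence near its maximum. Hours in the autosampler should matter little given protease inhibitors, amber vials and random injection order.

None of these risks is likely to distort the comparison, so go ahead as planned. Confidence is fairly high that it will rank the constructs by cell-associated fluorescent protein per OD unit under these conditions.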